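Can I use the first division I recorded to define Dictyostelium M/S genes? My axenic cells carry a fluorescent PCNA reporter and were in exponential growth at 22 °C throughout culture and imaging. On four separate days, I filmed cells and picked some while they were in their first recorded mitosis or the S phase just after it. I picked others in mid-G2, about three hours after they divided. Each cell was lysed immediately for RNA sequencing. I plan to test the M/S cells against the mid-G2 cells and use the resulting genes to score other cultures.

In a cold-shock time course, the clearest division is a poor guide to normal M/S expression. Transcripts peak before cells visibly divide, and the first cycle after release poorly reproduces the program of unperturbed cells. Centering on that division can reverse a signature, which is why one would compare about 5–7 hours after release, approaching the second division, with about 3 hours.

Your cells, however, grew at 22 °C throughout. Their first recorded division is an ordinary one that happened after you started the camera. You also know each cell's phase at lysis, so you are not inferring it from a flask's division curve. Go ahead with your comparison.

1. Confirm each label from the movie and PCNA pattern before looking at expression. Drop ambiguous cells and poor libraries.

2. Sum the raw counts for each phase group within each day, giving four pairs of samples. Remove barely detected genes and normalize for library size.

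3. Test M/S against mid-G2 in DESeq2 or edgeR, with the design `~ day + phase`.

4. Keep genes that are higher in M/S at a false discovery rate below 0.05. Check that ribosomal protein genes do not dominate, since those would suggest growing G2 cells.

5. Score each new cell by averaging the standardized, log-normalized expression of the retained genes.

6. Check performance by rebuilding the list from three days and seeing whether it separates the reporter-labeled cells from the fourth. Repeat for each day.

When you apply the score, expect some late-G2 cells to score highly too, because many of these transcripts accumulate ahead of mitosis. Glucose-deprived cells can also express them while apparently stalled, so confirm division by imaging if you change the feeding conditions. You have no reason to discard the first recorded division or wait for a second.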